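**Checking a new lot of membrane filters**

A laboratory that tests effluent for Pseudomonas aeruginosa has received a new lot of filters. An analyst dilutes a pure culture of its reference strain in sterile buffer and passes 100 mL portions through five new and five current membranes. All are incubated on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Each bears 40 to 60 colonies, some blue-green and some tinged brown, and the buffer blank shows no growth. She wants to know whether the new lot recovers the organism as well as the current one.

Count the colonies and compare the lots in the ordinary way.

Counts on this medium need more care when the sample carries a heavy mixed flora. With effluent, other species can form convincingly coloured colonies on top of a membrane even though they cannot grow in contact with the agar. Analysts then restreak blue, green and brown colonies directly on the same medium. About a quarter fail, while nearly all the P. aeruginosa survive.

Here, however, the filters received a single known strain in sterile buffer. There are no other species to remove, so a second round of plates would cost a day without improving the comparison. Proceed as follows.

1. Confirm that the blank is clear, as it is here, and that no plate shows obvious contamination.
2. Check that each membrane holds between 10 and 80 colonies. All ten meet this condition.
3. Count every colony on each membrane. A brown tinge is normal for P. aeruginosa on this agar and is no reason to exclude one.
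4. Calculate the mean for each lot by adding its five counts and dividing by five. Equal volumes of the same suspension were filtered, so no volume correction is needed.
5. Calculate relative recovery as 100 × (mean count on the new lot) / (mean count on the current lot).
6. Examine the scatter among replicates. Counts near 50 have a standard deviation of about seven from random sampling alone, so a small gap between the means need not indicate a faulty lot.
7. Compare the recovery with the acceptance limits that the laboratory set beforehand, and record the lot numbers, strain, incubation conditions and decision.

If recovery falls within those limits, release the filters for use. The result describes recovery of the reference strain, and colonies from real effluent will still need confirmation.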